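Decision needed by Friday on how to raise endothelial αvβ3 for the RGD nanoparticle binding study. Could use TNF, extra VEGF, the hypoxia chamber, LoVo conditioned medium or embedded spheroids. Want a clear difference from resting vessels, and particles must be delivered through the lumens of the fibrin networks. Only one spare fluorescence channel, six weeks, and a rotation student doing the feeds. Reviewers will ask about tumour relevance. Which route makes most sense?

I'd go with LoVo conditioned medium, added once the networks perfuse, with extra VEGF as the comparator. It gives reviewers a tumour-derived stimulus, needs no fluorescence channel and keeps the student's feeds simple. The uncertainty is the size of the difference, because endothelium growing in fibrin and rich medium already expresses αvβ3. Lowering that baseline may matter as much as the stimulus.

Withdraw added VEGF and FGF after 24 hours. Some networks may perfuse better with longer supplementation, so also pilot withdrawing at about day 5, checking that they stay open. From day 6, treat for 48 hours with one-third conditioned medium, matching medium incubated without cells, or that control plus 50 ng/mL VEGF. Make one pooled batch by leaving rinsed, 70% confluent LoVo cells in low-serum endothelial basal medium for 24 hours. Spin, filter and freeze it in single-feed aliquots.

Half or more conditioned medium can raise αvβ3 further but distort the vessels until perfusion is unreliable. The limit may differ for your batch and short exposure, so pilot fractions around and below one-third and choose one that still passes 70 kDa dextran reliably.

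Spend the first two weeks on these pilots, confirming induction with an antibody against the intact heterodimer, such as LM609. Perfuse it through live sister chips, since that reports the integrin accessible from the lumen and leaves the spare channel free in your particle chips. Set a threshold beforehand, say twofold over control. Weeks three to five then cover three independent runs, with week six in reserve.

For binding, perfuse particles for about 30 minutes at a matched pressure head, wash, and normalise wall fluorescence to vessel surface area. Include non-binding RAD particles and competition with free cyclic RGD, because leakier vessels can retain more particles without any targeting.

If LoVo medium misses the threshold at a dose that preserves perfusion, switch to VEGF, which is more reproducible and defensible as a tumour angiogenic signal. TNF suits an inflammation question, but brings leak and possible regression. Hypoxia is hard to hold steady when every feed reoxygenates the chips. Spheroids are best for showing binding against distance from a tumour, but their variable effect on perfusion makes them a follow-up rather than a six-week project.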